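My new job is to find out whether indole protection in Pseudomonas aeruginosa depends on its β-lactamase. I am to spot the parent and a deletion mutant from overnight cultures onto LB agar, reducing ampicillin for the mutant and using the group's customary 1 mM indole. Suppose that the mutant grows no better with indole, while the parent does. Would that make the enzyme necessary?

I notice that an altered strain would be examined at a single setting established for the unaltered one. An ability whose working range has moved then looks just like an ability that has gone. The repair enzyme APE1 is a reminder: it scarcely cuts peptide-bearing DNA damage in its normal buffer, yet does so with less magnesium and mild acidity, for reasons unknown. My customary dose is that normal buffer, and I might overstate dependence on the β-lactamase.

The result would mean only that I saw no protection at 1 mM. β-lactamase mutants can regain protection at other indole concentrations, so lowering ampicillin is half the adjustment. I'll test 0, 0.1, 0.25, 0.5 and 1 mM, separately enclosed, with and without antibiotic. If those fail, I'll add 0.05 and, if tolerated, 2 mM, and try nearby ampicillin doses. Calling the enzyme necessary will take failure throughout, followed by rescue with the restored gene.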